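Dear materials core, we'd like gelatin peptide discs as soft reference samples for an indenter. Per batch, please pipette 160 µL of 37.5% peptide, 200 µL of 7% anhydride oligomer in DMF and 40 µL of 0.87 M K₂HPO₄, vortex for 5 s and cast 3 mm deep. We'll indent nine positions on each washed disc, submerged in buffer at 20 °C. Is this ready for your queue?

Thanks for the details. Drying is the usual enemy of a hydrogel reference, but yours will be measured under buffer.

What caught my eye is that your most concentrated salt solution goes into a tube that already holds both reaction partners. Wherever a strong additive lands, it can briefly make its neighbours insoluble. Dissolving then has to race against curing, and a material that cures first keeps a permanent record of how badly it was mixed.

In your recipe, phosphate turns the peptide solution white with precipitate, probably by salting it out, while the oligomer does the curing. Combining all three with a brief vortex gives uneven gels of reduced storage modulus. Your exact order, with phosphate last, hasn't been tested separately, but it also leaves the solid to dissolve during the reaction. You could get low readings that wander across the nine positions, and blame a perfectly good indenter.

We'd like to make one change before booking it. The precipitate goes back into solution with thorough mixing, so we would first combine your 160 µL of peptide with the 40 µL of phosphate and mix for at least 30 s, longer if any haze remains. We'd keep the full dose, which the amines need to stay reactive. Once the tube is completely clear, we'll add the 200 µL of oligomer, vortex for 5 s and cast straight away.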